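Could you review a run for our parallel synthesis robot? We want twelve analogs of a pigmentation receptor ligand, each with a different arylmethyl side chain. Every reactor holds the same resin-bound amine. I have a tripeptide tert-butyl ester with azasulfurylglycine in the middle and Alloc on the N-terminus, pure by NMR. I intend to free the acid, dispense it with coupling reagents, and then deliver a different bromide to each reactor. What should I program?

Add one bench step before freeing the acid: put Fmoc on the sulfonyl-bound hydrazide nitrogen. If that nitrogen carries hydrogen during activation, the fragment can fall apart and deliver only its N-terminal residue. Most chains in every reactor could end up two residues short. A base-free program is no remedy, because the fragment can also cyclize to a sulfahydantoin.

Run everything at room temperature except where noted.

1. Stir your ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and then 18 hours at room temperature. Purify by chromatography, budgeting for a loss of about a third.
2. Free the acid in 1:1 TFA/dichloromethane for 1.5 hours, and remove the TFA thoroughly.
3. Program an 18-hour coupling in DMF with acid, diisopropylcarbodiimide and HOBt at 1.25 equivalents each.
4. Cap with acetic anhydride while Fmoc is still in place.
5. Pause for a test cleavage and LC-MS. Shortened chains keep Alloc and fall below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass. A Kaiser test cannot distinguish them from product.
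6. Deliver 20% piperidine in DMF for two 30-minute treatments. Alloc stays on.
7. Add each bromide and 40% aqueous tetraethylammonium hydroxide, 3 equivalents of each, in DMF for 18 hours. Expect half to three quarters monoalkylation and up to roughly a tenth dialkylation.
8. Repeat the LC-MS, and weigh unalkylated against dialkylated material before scheduling another round.
9. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours.
10. Wash with 0.5% sodium diethyldithiocarbamate, which matters for successful elongation, and extend the chains.

Experience with this chemistry is confined to one peptide family, so take a single reactor through both mass checks before committing the rest.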